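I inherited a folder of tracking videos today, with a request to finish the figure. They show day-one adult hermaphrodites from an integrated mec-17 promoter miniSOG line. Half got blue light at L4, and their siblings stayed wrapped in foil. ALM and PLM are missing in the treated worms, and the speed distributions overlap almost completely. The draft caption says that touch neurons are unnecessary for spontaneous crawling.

What would a normal worm do on this rig? I can't tell, because every animal in the folder carries miniSOG. It can slow worms when it is merely expressed in touch neurons, so the foil group may be as impaired as the ablated group. Missing cells don't settle that. Not every lab sees the dark defect, which means I have to measure it here.

I'll request carriers and background-matched noncarriers, each with foil or blue light, plus a mec-4 null. All will be hermaphrodites on a lawn, left for 30 minutes on a shielded, temperature-stable stage and filmed for 15. Bare agar could conceal the lethargy.

My first number will be foil carriers minus foil noncarriers, with an interval that allows for plate and day. Next I'll take the blue-minus-foil difference in carriers and subtract the same difference in noncarriers.

If the foil carriers lag, the caption goes, and I'll ask for another integrant, since the insertion itself might be at fault. If both carrier groups look normal and mec-4 is slow, I can report an informative null.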